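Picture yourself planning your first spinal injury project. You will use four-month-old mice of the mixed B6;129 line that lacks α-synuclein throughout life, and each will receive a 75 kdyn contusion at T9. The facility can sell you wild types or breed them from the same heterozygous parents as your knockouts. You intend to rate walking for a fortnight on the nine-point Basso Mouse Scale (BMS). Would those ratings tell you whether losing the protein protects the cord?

They would give you half the answer. After this injury, these knockouts keep more axons just above the lesion centre than controls do, yet they step worse. The gap is there by day 7 and grows to about two points. You get no warning from pre-injury scores or from time spent moving afterwards, because both match controls. Walking scores hide the spared axons, and sections hide the disability. So you must collect both.

Take the littermates, because separately bred controls can differ in genetic background. Score everyone blind and drug-free on days 7 and 14, and count axons at the end. If the genotypes walk alike, carry on with ordinary BMS.

If the knockouts lag, ask whether they have stepping ability they aren't using. On each of those days, after the drug-free score, give both genotypes SKF-81297, a dopamine D1/D5 receptor agonist, at 1 mg/kg intraperitoneally. Rescore blind 15 minutes later and note who steps on their soles, meaning a BMS of at least 4. Time their movement with and without drug to check for general stimulation.

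In this line, the drug briefly brings knockouts to about control level on day 7. On day 14 it adds only about a point, but that gets non-steppers stepping. Control scores and movement time stay put.

Have you shown a dopamine shortage? No, because controls start higher, and the drug might help any poor walker. The first thing to try is adding equally low-scoring wild types, randomizing both genotypes to drug or vehicle, and comparing gains. If vehicle does as well, suspect retesting. Equal drug gains mean general facilitation. A larger knockout gain sends you to measure lumbar dopamine release. If nobody gains, check dose and lesion and leave the cause open.

Then draw your recovery curve from the drug-free scores, and put the axon counts beside it.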